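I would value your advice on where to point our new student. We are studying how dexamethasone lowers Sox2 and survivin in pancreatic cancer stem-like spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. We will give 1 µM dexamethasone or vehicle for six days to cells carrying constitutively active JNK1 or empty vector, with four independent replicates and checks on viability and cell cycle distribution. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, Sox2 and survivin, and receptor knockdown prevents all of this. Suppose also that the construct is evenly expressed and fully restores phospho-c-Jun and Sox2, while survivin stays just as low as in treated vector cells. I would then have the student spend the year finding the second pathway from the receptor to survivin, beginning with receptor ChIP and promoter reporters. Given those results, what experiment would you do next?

A failed rescue is informative only if the rescue had a fair chance, and in most respects yours would have. Even expression excludes a large population of cells lacking the construct, and the recovery of phospho-c-Jun and Sox2 shows that it works despite dexamethasone. Receptor knockdown argues against an off-target drug effect. Survivin falls when cells arrest in G1 or cultures deteriorate, but your cell cycle and viability checks would reveal that. Provided those are unchanged, I would accept that active JNK1 is insufficient to restore survivin.

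Does restoring JNK1 replace everything that MKP-1 takes away? Your spheres also express JNK2, which the same phosphatase inactivates. The two kinases share c-Jun as a substrate, but they are not interchangeable for every target. Active JNK1 could therefore bring phospho-c-Jun all the way back while JNK2 remained switched off, making the pathway look fully repaired. MKP-1 also inactivates p38 and, less readily, ERK, and your construct replaces neither.

If Sox2 depends on JNK1 and survivin on JNK2, you would see every result you describe, with a single route running from the receptor through MKP-1. Your student would then spend a year seeking a second route that need not exist. The first experiments might even encourage the mistake, because a survivin promoter reporter could fall under either explanation, and receptor binding near a gene does not establish that it controls that gene.

I cannot tell from these results which explanation is right, but they make different predictions that you can test within weeks. I would next knock down MKP-1 and repeat the six-day treatment against vehicle, using two independent knockdown sequences and confirming that both JNK1 and JNK2 stay phosphorylated. If survivin is protected, the student should work downstream of MKP-1, beginning with JNK2. If survivin still falls just as far while both kinases remain active, you will have good grounds for a separate pathway. Hold the ChIP and reporters until you have that answer.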